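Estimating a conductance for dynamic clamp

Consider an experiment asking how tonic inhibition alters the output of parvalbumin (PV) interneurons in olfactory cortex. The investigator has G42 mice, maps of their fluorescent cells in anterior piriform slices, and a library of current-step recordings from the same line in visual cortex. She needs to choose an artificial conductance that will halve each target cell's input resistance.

Halving resistance requires an added conductance equal to the resting one, so g in nS equals 1,000/R in MΩ. Neocortical values suggest about 15 nS. Piriform G42 cells, at around 450 MΩ, need only about 2 nS, and the borrowed setting would cut their resistance nearly eightfold.

Rescaling leaves a larger problem, however. A reporter that becomes sparse in a new region may label another cell type there. Piriform G42 neurons adapt, produce 1.0 ms spikes and peak near 70 Hz, whereas neighboring PV-Cre neurons are fast-spiking. The stated question therefore calls for PV-Cre.

Establish identity before choosing g. Compare labeling density and layers against the broad driver, and stain for PV. Record both populations, beginning with 5–10 pA steps in G42 cells, and use labeled neocortical neurons as controls for slice quality. Group the z-scored electrical properties by Ward's method, rejecting the reporter as a proxy if it segregates. Then calculate g from each cell's own resistance. The reference values are tentative and need confirmation in adults.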